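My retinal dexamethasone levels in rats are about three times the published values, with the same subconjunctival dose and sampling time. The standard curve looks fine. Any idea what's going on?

My first suspect is drug from the injection depot reaching the retina during dissection, since even a trace would inflate the result.

- Contamination usually gives scattered values. Trim away the injection site, rinse the globe, change tools and dissect fresh, because thawing redistributes drug.
- A calibration error gives a uniform shift, even with a linear curve. Check against an independently weighed stock spiked into blank retina.
- The studies may differ. Compare formulation (phosphate solution or suspension), wet weight versus protein normalization, and whether you sampled whole retina or just the injected side.

Check the paper, dilution factors and stock first, then try the cleaner dissection on a few eyes. If the difference persists, it may be real, perhaps from less injection reflux, and correspondingly higher plasma levels would support that.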